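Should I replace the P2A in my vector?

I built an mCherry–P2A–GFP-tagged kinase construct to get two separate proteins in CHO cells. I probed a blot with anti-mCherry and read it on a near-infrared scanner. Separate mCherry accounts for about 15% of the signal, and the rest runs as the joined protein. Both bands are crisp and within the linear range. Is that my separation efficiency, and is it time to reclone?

Dividing the free band by the total is customary, but it assumes equal signal per molecule, which scanner linearity cannot guarantee. Free mCherry can be under-detected so severely that your 15% could mean well over half. Before recloning, calculate the separated fraction from an anti-GFP blot, then confirm it without transfer, using in-gel fluorescence of unboiled samples. Alternatively, blot equimolar free and joined standards, set k = free signal/joined signal, and correct your sample with free/(free + k × joined). This bias is only thinly documented, and a k near 1 would vindicate your number.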